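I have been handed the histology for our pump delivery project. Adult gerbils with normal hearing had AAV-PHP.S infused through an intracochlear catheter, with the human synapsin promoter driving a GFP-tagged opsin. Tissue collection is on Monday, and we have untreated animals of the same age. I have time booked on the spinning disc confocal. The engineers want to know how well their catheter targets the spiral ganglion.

My first thought was to count green neurons in mid-modiolar cryosections. But this promoter does not keep AAV-PHP.S expression out of inner hair cells. Most can be labelled in pups, and a large share in adults, possibly because the local dose is high. A thin cut across the row would show too few to judge. I need a stretch of the row together with its neurons, so the cutting plane matters most.

1. I will fix both cochleae in 3.7% formaldehyde for an hour, then give them seven days in 0.12 M EDTA.
2. I will cut perpendicular to the modiolus at 220 µm, with the vibratome at 0.02 mm/s and 0.6 mm amplitude, and save one slice per turn containing both populations.
3. Blocking takes two hours in 16% goat serum with 0.6% Triton.
4. Primaries stay on for 72 hours at 4°C: chicken anti-GFP at 1:500, guinea pig anti-parvalbumin at 1:200 for neurons, and rabbit anti-calretinin at 1:500 for inner hair cells. Some neurons will show calretinin too.
5. After 48 hours in secondaries, I will clear and mount in FOCM.
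6. I need 30 µm stacks at 40×, stepping 1 µm through the ganglion and 3 µm through the hair cells.
7. I will count total and positive neurons per volume, and hair cells per 100 µm of row. My hair cell cutoff is the non-neural background mean plus two standard deviations.

A catheter can destroy most inner hair cells, so percentages alone could mislead. For each cell type, the engineers will get survival (total/control density), transduction among survivors (positive/total density) and yield (positive/control density). The untreated animals are my controls, because vector may reach the opposite ear.

The evidence behind my expectations is thin, so our own counts must decide. I cannot comment on glia or outer hair cells without more markers.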